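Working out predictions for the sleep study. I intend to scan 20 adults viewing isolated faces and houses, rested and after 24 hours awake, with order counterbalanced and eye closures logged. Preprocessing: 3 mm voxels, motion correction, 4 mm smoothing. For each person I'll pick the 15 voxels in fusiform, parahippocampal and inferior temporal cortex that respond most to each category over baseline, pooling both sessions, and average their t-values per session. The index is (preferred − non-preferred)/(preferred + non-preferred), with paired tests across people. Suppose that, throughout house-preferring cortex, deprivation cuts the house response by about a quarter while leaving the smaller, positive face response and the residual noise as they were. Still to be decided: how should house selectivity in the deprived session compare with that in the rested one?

House selectivity should be lower in the deprived session.

With residual noise unchanged and the same design in both sessions, t-values scale with response amplitude. The house t-value therefore falls by about a quarter while the face value stays put. Because the face response is positive, the index rises and falls with the ratio of house to face responses, and that ratio drops. For illustration, rested values of 6 for houses and 2 for faces give 4/8, or 0.50. Deprived values of 4.5 and 2 give 2.5/6.5, or about 0.38. The index would hold steady only if both responses shrank in proportion.

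Could picking the top 15 voxels create or hide the difference? Selection inflates their house values somewhat, but pooling the sessions shares that inflation about equally, and the same voxels are compared in both. Since the reduction occurs throughout house-preferring cortex, the chosen voxels will show it.

I predict a negative deprived-minus-rested difference, proportionally largest where the face response is closest to the house response.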